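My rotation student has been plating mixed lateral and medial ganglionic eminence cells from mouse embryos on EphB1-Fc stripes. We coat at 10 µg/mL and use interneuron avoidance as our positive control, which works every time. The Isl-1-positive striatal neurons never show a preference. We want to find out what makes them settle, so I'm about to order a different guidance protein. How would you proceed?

First raise EphB1-Fc to 50 µg/mL, clustered with 80 µg/mL anti-human IgG. Your positive control only establishes that there is enough protein for repulsion, and trapping striatal neurons can take considerably more. Keep 10 µg/mL with 30 µg/mL antibody as the comparison, and match Fc controls to both. Have your student count each population per unit area on and off the stripes. Look for striatal enrichment with continued interneuron avoidance, then check stopping by video. This recipe rests on limited evidence, so let that side-by-side run decide whether you order another cue.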